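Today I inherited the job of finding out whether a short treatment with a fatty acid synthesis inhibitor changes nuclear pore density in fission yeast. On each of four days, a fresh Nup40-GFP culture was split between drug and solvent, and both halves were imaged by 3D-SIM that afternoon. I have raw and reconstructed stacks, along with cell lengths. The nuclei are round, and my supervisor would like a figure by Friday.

Is anything besides the drug different between these groups? Pore counts become hard to compare when the groups carry different tagged nucleoporins, since each marker has its own baseline regardless of brightness. Here both halves came from one Nup40-GFP culture, so there is no marker difference, and each day has its control. I can make the ordinary treated-versus-solvent comparison with the data I have.

First, I'll pick cells at the same cell cycle stage, using length and the presence of a single nucleus, because pore number rises through interphase.

Next, I'll find spots by taking the brightest voxel, blanking a spheroid around it, and repeating down to 25% of the nuclear maximum. My starting spheroid will be 320 nm across and 625 nm deep. Once the detections look right by eye, I'll freeze the settings.

Then I'll wrap each set of spots in a convex hull, removing at most 10% as strays if that puts a greater fraction on the surface. Hulls suit these round nuclei. Count divided by hull area gives density.

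I'll divide every density by that day's solvent mean and plot the four daily average ratios. That is Friday's figure.

To quote absolute values, I'll run simulated nuclei with known pore numbers and our blur and noise through the same code, then divide our counts by the recovered fraction. Around 4–7 pores per square micrometer, I expect to miss about 10–30% with random placement, and more if pores are denser or bunched. I'll label those values as Nup40-GFP estimates.

Finally, I'll take total nuclear fluorescence from the unreconstructed images, subtract background, and divide by area. Fewer spots with steady fluorescence per area would suggest clustering. If both measures move together consistently across days, I'll report that treatment changes pore density.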